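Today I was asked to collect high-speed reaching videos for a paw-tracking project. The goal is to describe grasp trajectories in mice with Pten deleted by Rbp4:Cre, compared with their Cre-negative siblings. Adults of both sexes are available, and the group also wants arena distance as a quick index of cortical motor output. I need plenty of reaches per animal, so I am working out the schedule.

Normally I would limit daily food and rely on a 90% weight floor, but that floor may not protect these animals. Rbp4:Cre acts in the liver as well as cortex. With activated MEK1, it yields big livers and mice that can fall ill or die on modest rations, and the organ's weight could disguise wasting. Pten also regulates growth. I don't know that the danger carries over, so I will check liver recombination and liver weight relative to body weight in a few adults of each genotype.

Meanwhile, I will plan on free feeding, with a week of sucrose pellets, two days of chamber familiarization and two of shaping. Everyone loses chow for two hours before one 5-minute recording a day. I can stretch to four hours if healthy mice barely reach. This needs piloting in both sexes, with daily condition checks. Sickness means no more fasting and a call to the vet, and a death means a necropsy.

Arena distance cannot serve as a cortical index yet. If it drops, I will list liver pathology as a candidate cause until we have a brain-restricted deletion.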